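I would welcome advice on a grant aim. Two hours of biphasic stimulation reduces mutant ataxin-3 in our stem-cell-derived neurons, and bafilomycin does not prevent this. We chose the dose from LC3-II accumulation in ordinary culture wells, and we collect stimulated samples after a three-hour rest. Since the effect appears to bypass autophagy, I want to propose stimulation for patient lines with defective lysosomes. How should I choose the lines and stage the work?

Make the first stage a test of the bypass claim, because your choice of lines depends on it. Stimulation can undo most visible signs of bafilomycin action, and your dose-finding wells never experienced it. If clearance actually needs lysosomes, your proposed lines might respond worst.

1. Give neurons vehicle or bafilomycin for six hours, with sham treatment or stimulation during the last two.
2. Harvest at switch-off. Your three-hour rest could let LC3-II build up again and conceal a lapse.
3. Measure ataxin-3 and LC3-II against a loading control. Establish that the drug increases LC3-II in shams, then express its increase over vehicle under stimulation as a fraction of that sham increase.

If the fraction is convincingly near one and ataxin-3 still declines, proceed to the patient lines. If it is clearly lower, leave the mechanism open. Examine viability and lysosomal pH, and try lysosomal protease inhibitors, validating those during stimulation too. A low fraction does not itself prove autophagic clearance. This concern rests on little evidence, and your neurons may prove unaffected.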